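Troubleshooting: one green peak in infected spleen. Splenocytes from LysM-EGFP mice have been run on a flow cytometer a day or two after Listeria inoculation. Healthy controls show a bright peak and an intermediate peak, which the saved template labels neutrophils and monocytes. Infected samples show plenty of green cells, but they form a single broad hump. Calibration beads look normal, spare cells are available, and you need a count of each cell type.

Likely cause: A single hump is expected. In established splenic Listeria infection, neutrophils and inflammatory monocytes carry similar amounts of EGFP. The reporter follows lysozyme promoter activity, which can vary with activation and maturity, so moving the gate or raising the voltage will not recover the resting separation.

Check: Stain the spare cells and acquire both groups at identical settings. Within CD11b-positive cells, gate Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes, ignoring EGFP. For each mouse, divide the neutrophil median EGFP by the monocyte median. Expect a severalfold ratio in controls and a ratio near one after infection. If controls separate and the antibodies still resolve both infected populations, the merging is probably biological.

Remedy: Take your counts from the antibody gates. Compare each population with its healthy baseline to learn how the template erred, since brighter monocytes inflate its neutrophil count and dimmer neutrophils reduce it. Report infected samples that have only EGFP data as myelomonocytic cells. Evidence on when the peaks merge is thin, so check every time point you use.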